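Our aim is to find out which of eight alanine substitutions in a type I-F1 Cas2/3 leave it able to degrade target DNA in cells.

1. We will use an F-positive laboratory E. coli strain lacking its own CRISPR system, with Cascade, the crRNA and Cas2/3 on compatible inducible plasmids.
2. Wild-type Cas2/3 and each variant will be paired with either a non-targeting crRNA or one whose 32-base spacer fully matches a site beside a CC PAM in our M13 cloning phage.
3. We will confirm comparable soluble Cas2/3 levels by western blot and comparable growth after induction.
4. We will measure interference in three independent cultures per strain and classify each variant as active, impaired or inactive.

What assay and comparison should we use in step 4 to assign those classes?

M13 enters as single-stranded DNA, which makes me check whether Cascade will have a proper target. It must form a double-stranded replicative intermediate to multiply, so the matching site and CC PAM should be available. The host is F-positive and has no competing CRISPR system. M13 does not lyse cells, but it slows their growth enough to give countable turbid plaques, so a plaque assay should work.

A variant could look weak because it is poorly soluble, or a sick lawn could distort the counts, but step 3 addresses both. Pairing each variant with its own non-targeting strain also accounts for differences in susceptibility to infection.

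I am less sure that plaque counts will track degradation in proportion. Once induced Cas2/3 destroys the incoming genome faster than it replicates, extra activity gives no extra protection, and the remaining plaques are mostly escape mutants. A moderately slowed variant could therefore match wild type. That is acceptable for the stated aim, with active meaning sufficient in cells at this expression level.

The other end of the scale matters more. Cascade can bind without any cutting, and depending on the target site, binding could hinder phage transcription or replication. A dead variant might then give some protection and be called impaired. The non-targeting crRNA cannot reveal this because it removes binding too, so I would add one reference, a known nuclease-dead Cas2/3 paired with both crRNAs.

What if binding gives complete protection, though? A turbid plaque needs sustained phage production, so obstruction alone might erase it. The dead reference would then match wild type, leaving no scale on which to place any variant. That risk makes me prefer a target that is more likely to survive being bound, such as a multicopy plasmid with the site well away from its origin and resistance gene.

For step 4, I would transform each induced targeting strain with a plasmid carrying the protospacer and CC PAM, and in parallel with a matched non-target plasmid. After plating dilutions with inducer and selection for all plasmids, I would divide non-target by target colonies per microgram for each of the three cultures. Cascade might interfere somewhat here as well, so only the excess over the nuclease-dead reference counts as evidence of degradation.

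Before scoring variants, I would confirm that the gap between that reference and wild type clearly exceeds replicate scatter. I would then call variants active near wild type, inactive near the dead reference, and impaired when reproducibly between them.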